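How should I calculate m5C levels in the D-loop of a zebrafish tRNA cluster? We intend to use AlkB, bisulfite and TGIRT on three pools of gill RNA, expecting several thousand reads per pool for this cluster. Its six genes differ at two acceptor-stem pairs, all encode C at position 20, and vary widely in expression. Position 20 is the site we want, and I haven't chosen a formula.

Coverage often limits this work, but thousands of reads per pool are ample for estimating a proportion. The part to examine is the merging of different genes into one measurement, since a member lacking the target can sometimes mimic it.

In tRNA clusters, that happens when some members encode U where others encode C. A modified U20, probably acp3U, survives AlkB and often reads as C after TGIRT, giving false retention. This requires a transcript with an encoded U at the queried position, and your six genes supply none. Their stem differences and unequal expression don't change that.

Use the ordinary calculation. Pool the cluster's reads, take C/(C+T) at position 20 in each replicate, and apply your normal conversion filters. Report that as the cluster's conversion-resistant fraction, with no sorting by gene and no uridine correction.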